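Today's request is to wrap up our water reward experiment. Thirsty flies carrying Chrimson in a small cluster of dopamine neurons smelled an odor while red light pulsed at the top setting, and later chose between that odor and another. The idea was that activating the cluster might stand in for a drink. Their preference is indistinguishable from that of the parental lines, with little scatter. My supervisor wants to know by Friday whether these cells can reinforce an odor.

I should train flies across a wide range of intensities before giving an answer. Driving neurons harder does not necessarily teach the fly more, and a learning effect at a low dose can be missing at the highest. Our tidy null cannot speak for settings we never tried.

I will schedule 1, 5, 20 and 100 percent, with both parental lines trained alongside at each. Pulse rate, duty cycle and duration will stay as they are, with light only during the paired odor, and I will measure irradiance in the training chamber.

The quantity I want at each setting is the experimental mean score less the control mean, with its confidence interval. I will correct for multiple tests, examine the genotype-by-dose interaction, and make sure the flies still walk well. Anything that works must work again in a new batch.

Dim light is no guaranteed rescue, as support for this pattern comes from very few neurons. If the series is unfinished on Friday, I will say that we saw no reinforcement at the top setting and that the question is still open.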